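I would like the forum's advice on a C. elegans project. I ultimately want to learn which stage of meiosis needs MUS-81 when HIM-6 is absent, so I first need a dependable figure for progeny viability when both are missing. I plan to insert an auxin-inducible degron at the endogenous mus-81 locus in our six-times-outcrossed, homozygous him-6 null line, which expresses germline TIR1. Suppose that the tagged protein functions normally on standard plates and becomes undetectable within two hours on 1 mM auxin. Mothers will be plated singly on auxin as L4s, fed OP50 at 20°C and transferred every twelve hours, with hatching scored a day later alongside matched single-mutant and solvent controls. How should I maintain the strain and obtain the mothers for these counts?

My first inclination is to keep the strain homozygous on ordinary plates, since the tagged MUS-81 works and the animals should behave as him-6 single mutants until they meet auxin. Leaky degradation would undermine that, but I take the stated normal function to hold with TIR1 present.

What gives me more pause is him-6 itself. Losing this helicase destabilizes the genome, and six outcrosses cannot remove damage acquired afterwards. Assuming four days per generation, six months of passage is 180/4, or 45 generations, whereas three weeks is about five. I don't know the mutation rate well enough to call either harmless, but I can cheaply cut the exposure about ninefold.

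Would a balancer be better? It would shelter the stock, but it requires more crosses, and first-generation homozygotes could carry maternal HIM-6. Siblings split between auxin and solvent already share any inherited background, so I think freezing is enough. Chromosome missegregation will also produce males, but isolating hermaphrodites as L4s prevents mating.

Could I need mothers raised on auxin? Two hours for depletion is short, but a nucleus takes roughly two days to travel through meiotic prophase. The first twelve-hour collections may therefore come from oocytes that passed early prophase with MUS-81 present, and some sperm may also predate depletion. Earlier exposure, however, risks damaging the proliferating germline and confusing your eventual question. Your serial transfers already let me separate early from late embryos.

I would therefore maintain the homozygous line without auxin at 20°C, pick well-fed L4s without selecting for vigour, and assign them randomly to auxin or solvent. My two precautions are to freeze the verified strain immediately, using it and its controls within about five generations of thawing, and to report viability by interval, taking the late plateau, if one appears, as the double-deficient figure. I expect viability to fall well below the him-6 baseline, and I am fairly confident that this husbandry will measure it dependably.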